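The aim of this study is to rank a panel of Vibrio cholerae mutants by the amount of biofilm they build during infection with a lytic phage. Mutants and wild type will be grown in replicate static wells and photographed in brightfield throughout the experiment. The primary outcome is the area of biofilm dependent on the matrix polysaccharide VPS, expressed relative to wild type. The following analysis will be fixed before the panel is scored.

The conventional analysis thresholds each image and counts all dark objects, but a clump need not be VPS-dependent biofilm. With at least one phage, given at a very low dose in 96-well cultures at 25 °C, VPS-null cells and norspermidine-signaling mutants form aggregates. Wild type also lyses but does not form them. Any that enter a mask would be credited as biofilm. Whether this can conceal a defect remains open, and some software may already reject them, so we will test our own.

1. A phage-treated ∆vpsL strain will accompany the panel. Its structures will define what must not count, making it the central control of the analysis.

2. We will first image a few ∆vpsL and wild-type wells, all with phage, for the full duration.

3. Images will undergo local contrast normalization and thresholding. We will score them with and without removal of connected objects above a trial area, and inspect both sets of masks.

4. If uncapped ∆vpsL scores near zero relative to wild type, no cap will be used.

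5. If it scores appreciably, we will place the cutoff between the sizes of its aggregates and those of wild-type biofilms. The value 0.026 mm² is workable in one setup, but ours will come from our own images. The same cutoff will apply to every well being compared.

6. If no cutoff removes the aggregates while retaining wild-type biofilms, we will measure labeled matrix instead.

7. We will confirm the ranking with a matrix-gene luciferase reporter. It requires no segmentation, although it reports promoter activity and not the matrix deposited.

8. A change of phage or dose will trigger a repeat of the control experiment.

The panel will be scored when phage-treated ∆vpsL reads close to zero and wild-type biofilm is still counted.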